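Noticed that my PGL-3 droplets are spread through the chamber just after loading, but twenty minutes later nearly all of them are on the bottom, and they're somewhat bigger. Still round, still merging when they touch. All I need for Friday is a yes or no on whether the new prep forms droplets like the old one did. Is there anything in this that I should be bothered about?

No, nothing here should bother you, and your answer for Friday is yes, the new prep forms liquid droplets. They are denser than the buffer, so they sink, and they grow as they meet and merge. Staying round and still fusing at twenty minutes is just what healthy PGL-3 should do.

To back up "like the old one", take a few pictures at the bottom of the chamber and a short movie of a fusion. Compare them with an old aliquot or old images at the same protein concentration, salt, temperature and time after mixing. Use the same chamber depth too, since a deeper one drops more material onto the glass and can make identical preps look different.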